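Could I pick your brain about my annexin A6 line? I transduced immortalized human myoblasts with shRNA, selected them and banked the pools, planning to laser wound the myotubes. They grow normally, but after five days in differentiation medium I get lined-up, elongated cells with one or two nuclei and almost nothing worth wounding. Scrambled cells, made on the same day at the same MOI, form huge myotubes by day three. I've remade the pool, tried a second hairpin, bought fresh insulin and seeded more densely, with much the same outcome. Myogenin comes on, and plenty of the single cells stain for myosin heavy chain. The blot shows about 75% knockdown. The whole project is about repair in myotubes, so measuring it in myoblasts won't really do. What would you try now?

I'd start differentiation first and knock down A6 afterwards. Two hairpins giving myosin-positive cells that align but don't fuse suggests that A6 is needed for fusion in your line, so remaking constitutive pools is unlikely to help.

1. Put your existing virus on parental cells about eight hours into differentiation, so fusion starts before A6 falls. This may not suit every line, so compare it with transducing young myotubes, without selection, allowing four or five days.
2. Another quick route is siRNA on parental myotubes. Transfect around day two or three with RNAiMAX and 20 to 50 nM siRNA, then blot at 48, 72 and 96 hours, since existing annexin may clear slowly.
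3. For the long term, move both hairpins into a doxycycline-inducible vector. Expand in tetracycline-free serum and induce once fusion is well underway, titrating from 0.1 to 1 µg/mL and refreshing every two days. Include doxycycline-treated scrambled cells.

The main difficulty will be keeping myotubes attached until the protein falls, and a Matrigel overlay with gentle half medium changes helps. Wound myotubes of similar width and confirm knockdown in sister wells that day by immunofluorescence, since blots include unfused cells. If they detach too soon, start induction a day earlier, or fall back on expressing a truncated, dominant negative A6 after fusion.

Partial knockdown can leave many FM1-43 traces ambiguous, so map myotubes on gridded dishes and score which are missing an hour after wounding. Loss doesn't always track failed repair, so check that unwounded neighbors stay attached and remaining cells are viable.

Keep the banked pools, too. If hairpin-resistant A6 restores their fusion, you've confirmed specificity and gained a second result.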